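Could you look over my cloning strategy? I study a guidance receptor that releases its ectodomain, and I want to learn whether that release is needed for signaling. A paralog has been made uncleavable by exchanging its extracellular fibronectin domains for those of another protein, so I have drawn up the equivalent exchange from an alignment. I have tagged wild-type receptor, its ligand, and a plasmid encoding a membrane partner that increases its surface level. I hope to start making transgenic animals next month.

Find where your own receptor is cut before committing to that exchange. A paralog's design can leave shedding intact while damaging something else.

Drosophila Robo3 illustrates both risks. The Frazzled fibronectin swap that protects Robo1 does not reduce Robo3 cleavage in cultured cells. It also removes detectable binding to RPTP69d, so this partner no longer raises the receptor's surface level. Such a mutant could signal poorly and falsely suggest that shedding is essential. The evidence is limited to one chimera in culture, and other boundaries might work. The following plan is a proposal to test on your receptor.

1. **Map the cut.** Put different tags on the two ends and blot both lysate and medium. Deglycosylate the fragments and size them against truncation standards, or identify the new terminus by mass spectrometry. Use inhibitors and knockdown to see whether the paralog's protease is involved.
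2. **Change as little as possible.** Make several short deletions or length-preserving substitutions around the site, keeping native domains where you can. Even small changes near the membrane may disturb a partner that binds there.
3. **Measure resistance.** At expression similar to wild type, use the cytoplasmic tag to calculate fragment/(fragment + full-length). Require a clear decrease, accompanied by less ectodomain in the medium.
4. **Check binding.** Co-immunoprecipitate each candidate with the ligand and with the membrane partner.
5. **Check regulation.** Divide surface-biotinylated receptor by input, with and without the partner coexpressed. The partner should raise this ratio as it does for wild type. Simply seeing receptor on the surface would miss a lost response.
6. **Move into animals.** Use only candidates that pass every check, and measure cleavage again in the relevant tissue.

Give partner binding as much weight as resistance when choosing. If every resistant mutant loses the interaction, you cannot assign its phenotype to shedding alone.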